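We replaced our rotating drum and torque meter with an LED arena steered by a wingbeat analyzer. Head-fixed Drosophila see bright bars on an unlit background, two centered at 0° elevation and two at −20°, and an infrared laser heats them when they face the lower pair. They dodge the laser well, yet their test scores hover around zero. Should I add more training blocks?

Before training longer, redraw the bars at +20° and 0°, making their average elevation +10°. On black, patterns placed low on the retina can support heat avoidance yet leave almost no memory, and yours average −10°. Choose the LED rows using height above the eye = arena radius × tan(elevation). Level the heads too, because upward pitch subtracts from frontal retinal elevation. The best angle may differ between rigs, so try neighboring heights in separate flies and choose by the laser-off score, (safe time − punished time)/total time.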